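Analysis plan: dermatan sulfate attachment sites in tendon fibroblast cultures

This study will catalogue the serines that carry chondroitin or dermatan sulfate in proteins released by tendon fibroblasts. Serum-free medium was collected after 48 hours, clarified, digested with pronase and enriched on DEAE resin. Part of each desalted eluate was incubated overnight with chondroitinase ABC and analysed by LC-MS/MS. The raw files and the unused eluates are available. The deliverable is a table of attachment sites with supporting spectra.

The customary first search allows only hexasaccharide remnants. However, DEAE also retains nucleic acids from the medium, which inhibit chondroitinase and can make octasaccharides the main product. We will therefore search serine additions of 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and variable sulfation (s). Unused eluates will undergo benzonase digestion, heat inactivation and ultrafiltration before receiving the lyase. Because the effect has not been widely characterised, paired aliquots without nuclease will show how far it shifts remnant sizes here.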